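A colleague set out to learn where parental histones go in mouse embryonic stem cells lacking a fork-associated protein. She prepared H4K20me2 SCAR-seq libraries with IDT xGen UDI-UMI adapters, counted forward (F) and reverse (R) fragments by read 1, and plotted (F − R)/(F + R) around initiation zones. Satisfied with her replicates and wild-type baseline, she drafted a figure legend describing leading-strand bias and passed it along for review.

The legend probably should say lagging. With this adapter kit, forward nascent fragments are reported to land in R, because the complementary strand gets read. Provided her code has not already swapped the strands, she should replot using (R − F)/(R + F).

Matching replicates and a flat wild type offer no protection, as both survive a sign flip. The adapter effect is itself thinly documented, so she should process MCM2-2A H4K20me2 the same way and confirm its known leading-strand preference before naming a strand for her knockout.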